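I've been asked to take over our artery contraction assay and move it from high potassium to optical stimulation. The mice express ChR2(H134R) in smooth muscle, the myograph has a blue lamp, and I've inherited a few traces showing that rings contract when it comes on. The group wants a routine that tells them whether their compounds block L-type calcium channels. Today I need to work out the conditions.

Ordinarily I'd raise the stimulus until force was nearly maximal, but here that would hide the block I'm looking for. A brightly lit artery contracts almost fully even with its L-type channels shut, apparently on calcium coming through ChR2. Around 1 mW/mm², a perfect blocker might remove only half the force in aorta, and less as the light rises. Long, bright exposures also push intracellular pH up, since ChR2 carries protons. Rings without ChR2 would warn me of neither problem.

So what I really need is the range in which a saturating blocker still wipes out contraction.

I'll begin by metering 470 nm light at the ring's position, fitting neutral density filters if the lamp won't hold 0.01 mW/mm². Then I'll collect tensions from there up to about 7, crowding my points below 0.2. Force settles slowly, so each gets about seven minutes of uninterrupted light. Next comes the same series in 1 µM nifedipine, once I've seen it nearly abolish a KCl response.

I'll fit both to T = Tmax/[1 + (EL50/I)^s], with intensity I, half-maximal intensity EL50, and slope s. Plotting 1 − T(blocked)/T(control) gives me my ceiling, the highest intensity still showing 95% block. I'll stay beneath it even if that leaves only about a third of maximal force. I won't pass 0.1 mW/mm² without showing that cell pH is stable.

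Compounds go on fresh rings, with nifedipine alongside. If much force survives that control, I'll turn the lamp down. I must also check that the compounds withstand blue light, and get calcium currents recorded for hits, because drugs acting elsewhere can weaken these contractions too.

I shouldn't lean hard on borrowed numbers. They reflect one mouse line's aorta, and the calcium route is an inference. Any new vessel, line, or rig means running both curves again.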